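Things that travel together are easily recorded as one thing. A bacterial colony from a root nodule is supposed to descend from one cell, yet two organisms can start it, probably by clinging together. Streaking it again can preserve the partnership, so the pair gets described as a single changeable strain.

In fish surveys, observers probably log several distant schools as one sighting while splitting up nearby ones. The distant records become fewer and heavier without any change in the fish. The grouping here is in the observer's eye, but in both cases one record conceals several units.

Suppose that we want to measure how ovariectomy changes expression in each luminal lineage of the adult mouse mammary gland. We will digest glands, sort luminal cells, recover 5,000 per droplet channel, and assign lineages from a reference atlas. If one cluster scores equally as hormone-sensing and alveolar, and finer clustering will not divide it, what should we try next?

Reclustering assumes that each record belongs to one individual, and cannot separate partners inside a record. Two attached cells would have the colony's double character and the sighting's extra weight. Forcing them into one lineage would import the other's genes and could create a false treatment response.

Estimated doublet rates can run to about 30% in sorted epithelia, probably because neighbours remain joined. The loading-based figure cannot clear this cluster, and sequenced material cannot be shaken apart like bacteria, so test it as suspected doublets.

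1. Cluster each sample separately. Score cell cycle and keep proliferating cells.
2. Look for UMI and gene counts above both parents, with no distinguishing markers.
3. See whether DoubletFinder calls gather there, using a 20% expected rate, pN = 0.25 and a pK sweep.
4. Average the parents' mean normalized profiles. Look for a correlation of at least 0.99, comparing each parent too.
5. If every test agrees, remove the cluster and report putative doublets.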